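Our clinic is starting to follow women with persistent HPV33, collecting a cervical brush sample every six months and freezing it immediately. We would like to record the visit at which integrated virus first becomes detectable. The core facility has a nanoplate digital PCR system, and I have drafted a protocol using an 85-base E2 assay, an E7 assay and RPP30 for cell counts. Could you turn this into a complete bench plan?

The most valuable change is to replace the short E2 target with continuous coverage from E1 through L1. A partition lights up whenever the sequence between the primers is intact, even if the genome has opened elsewhere. With E2 alone, expect to overlook about a quarter of integrations, potentially at every visit. Broad coverage brings that below a tenth in qPCR, although you will need to validate it on nanoplates.

1. Genotype every sample and check DNA integrity. Exclude degraded material, and set aside multiple-genotype infections, for which this approach is unvalidated.
2. Design five HPV33-specific hydrolysis probe assays of 1–2 kb across E1, E2, E4/E5, L2 and L1. Any gap is a blind spot. Make the E6/E7 reference similar in length so that shearing does not imitate integration.
3. Run each assay separately with extended elongation. These are long products for digital PCR, so confirm clear partition separation and full recovery of a known intact template. Any enzyme used for predigestion must cut outside the amplicon being measured.
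4. Divide each tile's Poisson-corrected concentration by that of E6/E7. Record the minimum as R, because averaging hides a single break.
5. Start with R above 0.9 as presumed episomal, 0.1–0.9 as mixed and below 0.1 as integrated. Process intact controls repeatedly alongside the samples, and lower the upper boundary if they dip under it.
6. Calculate copies per cell as 2 × E6/E7 ÷ RPP30. Flag negative visits above roughly 40, where episomes can swamp an integrant.
7. Sequence junctions in a subset, and check that they match the depleted tiles. Ligation-mediated PCR also misses junctions, so repeat disagreements with fresh DNA and another restriction enzyme.

Report the first mixed or integrated visit as first detection. Full-length tandem insertions can still escape notice, deleted episomes can score as integrated, and a negative result does not rule out precancer.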